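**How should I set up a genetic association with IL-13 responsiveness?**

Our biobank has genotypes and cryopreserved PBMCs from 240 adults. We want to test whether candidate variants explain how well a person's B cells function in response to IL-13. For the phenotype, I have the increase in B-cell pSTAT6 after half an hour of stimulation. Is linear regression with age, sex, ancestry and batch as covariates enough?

**Best answer**

Your signal arises from both full-length IL-13Rα1 and a truncated isoform whose abundance differs among people. The latter permits phosphorylation while inhibiting subsequent gene induction, so your regression could treat functionally poor responders as good ones. Those covariates cannot repair that.

Change the phenotype first. Incubate isolated B cells for 24 hours in 20 ng/mL IL-13, alongside medium-only wells. Model the treated-minus-untreated difference in the percentage of live B cells expressing CD23, retaining pSTAT6 as a secondary trait. Because supporting donor data are few, check the disagreement in a subset first.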